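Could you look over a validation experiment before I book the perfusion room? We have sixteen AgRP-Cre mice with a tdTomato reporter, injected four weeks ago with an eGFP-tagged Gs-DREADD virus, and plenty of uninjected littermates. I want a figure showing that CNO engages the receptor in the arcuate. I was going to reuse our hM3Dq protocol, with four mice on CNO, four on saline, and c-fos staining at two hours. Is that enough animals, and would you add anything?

In AgRP neurons, Gs signalling can raise phosphorylated CREB (pCREB) with no detectable change in c-fos, even though CREB regulates Fos. Gq gives the reverse pattern. Your expected c-fos difference is therefore near zero, perhaps tens of percentage points below what you are used to, and extra mice are unlikely to rescue it. Here is what I would do.

1. Change the primary endpoint to pCREB. Score each mouse as 100 × (pCREB-positive tdTomato cells) / (all tdTomato cells). Keep c-fos secondary, and retain mice that lack it.
2. Leave food in the cages, because fasting elevates pCREB. Inject 1 mg/kg CNO intraperitoneally soon after lights-on and perfuse at two hours.
3. Keep your saline group, and give CNO to some reporter-only littermates. Fast a separate group for 20 hours as a positive pCREB control, and use CNO-treated hM3Dq mice as a positive c-fos control.
4. Stain with anti-GFP, since the receptor can work at levels too low to see directly.
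5. Run a small pilot to estimate the pCREB difference, Δ, and the standard deviation between mice, σ. You need about 16(σ/Δ)² + 1 per group for 80% power at two-sided α = 0.05. If Δ were twice σ, that would be five.
6. Seek confirmation in other animals. At two hours, expect hypothalamic Agrp mRNA to rise two- to threefold and Klf4 by about half, with Npy nearly steady. Weigh food for 72 hours, ideally after 1 μg intracerebroventricular CNO, which gives more consistent feeding.

The marker pattern rests on little data, and other times or expression levels might produce c-fos, so include both stains in your pilot. Call c-fos unchanged only if the confidence interval for its difference fits inside a margin you set beforehand.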